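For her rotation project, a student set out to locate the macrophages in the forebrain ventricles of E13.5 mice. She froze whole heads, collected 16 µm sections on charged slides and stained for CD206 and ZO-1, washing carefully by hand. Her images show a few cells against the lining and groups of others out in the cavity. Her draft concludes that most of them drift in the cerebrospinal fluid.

The preparation could have produced this picture. In life most of these macrophages adhere to the lining, but in cryosections they come away and heap up on the slide, and careful washing is no guarantee against it. She should start over with unopened brains in agarose, cut vibratome slices about 500 µm thick, and, above all, seal each freshly cut slice in more agarose before immunostaining. The gel supports the newly exposed cells. The method has had little testing, so she should compare reporter images before and after staining when scoring attachment.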